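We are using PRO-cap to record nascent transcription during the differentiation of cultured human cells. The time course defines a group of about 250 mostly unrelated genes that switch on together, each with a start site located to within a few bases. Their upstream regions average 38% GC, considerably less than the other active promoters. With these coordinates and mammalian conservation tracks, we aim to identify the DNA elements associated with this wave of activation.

**Central decision.** Discovery will use two backgrounds. Matching the background to our targets seems rigorous, but it makes short AT-rich words so expected that functional ones may never be reported. No later test can rescue a candidate that was never proposed. This depends on the sequences, whichever assay selected them.

**Discovery.** After collapsing recent duplicates, we will examine the 200 bases before each start, extending to 500 afterwards because longer windows can dilute signals. One MEME run will use a model trained on a few kilobases around our starts. An otherwise identical run will use all human promoters. We will take the union of both outputs and a Weeder search, since either background can miss motifs. We will then mask the leading motif, mask the same length in controls, and search again under both models.

**Scanning.** Candidates and database matrices will be mapped across the regions. A cutoff will be lowered only if this strengthens the peak near the start without adding many remote hits.

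**Validation.** Three tests, each adjusted for motif number, will help separate signal from composition.

- For enrichment, we will divide the real count by the mean of 10,000 dinucleotide-preserving shuffles, taking p as the proportion that equal or exceed it.
- For position, we will count k proximal hits and m hits in the next upstream window of equal length, and calculate P(X ≥ k) for X distributed as Binomial(k + m, 0.5).
- For conservation, a one-sided rank-sum test will compare site bases with the remaining promoter bases.

**Interpretation.** Motifs passing everything take priority. Others will be plotted before dismissal, since narrow peaks and GC gradients can defeat window comparisons. The approach rests on experience with one gene family, so we will check recovery of any established elements before trusting an absence. Rare or degenerate sites may still escape.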